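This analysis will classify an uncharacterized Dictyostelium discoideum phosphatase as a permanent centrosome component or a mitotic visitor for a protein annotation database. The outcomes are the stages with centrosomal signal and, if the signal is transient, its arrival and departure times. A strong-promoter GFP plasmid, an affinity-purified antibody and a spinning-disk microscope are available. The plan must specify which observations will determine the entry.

Take the timing from movies of a knock-in driven by the endogenous promoter. In Dictyostelium, overexpressed Nek2 and Plk fusions are centrosomal throughout the cycle, while knock-ins are detectable there only around mitosis. A single-band Nek2 antibody can also stain permanently. Not every protein behaves this way, so for this phosphatase, permanent residence supported only by plasmid and antibody will count as unsettled.

1. Flank codon-optimized mNeonGreen and a blasticidin cassette with the last 500–700 coding bp, minus the stop codon, and 500–700 downstream bp. Add no promoter.
2. Linearize, transform cells expressing mScarlet-α-tubulin, select with 4 µg/mL Blasticidin S, and verify by genomic PCR.
3. If the signal is dim, keep the native promoter and use two differently encoded Neon copies joined by a GSSGSS linker.
4. Settle log-phase cells for at least 30 minutes. Keep them in LoFlo medium (pH 6.5, with PenStrep) in the dark at 21 °C for at least 17 hours, then refresh with LoFlo containing 2 mg/mL ascorbic acid.
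5. Start with stacks of about ten slices, 0.3 µm apart, every 15 seconds. Set microtubule breakdown as time zero and record each cell's first and last detectable centrosomal signal.
6. Because interphase absence matters to this classification, follow up any interphase antibody staining that the knock-in lacks by staining null or well-depleted cells beside the parent. Staining that disappears points to a real pool, perhaps too faint to film or displaced by the tag, and will be entered as such. Unchanged staining points to cross-reaction and will be excluded.

The entry will report the knock-in's median arrival and departure times, or continuous residence if its signal persists. A knock-in signal confined to mitosis, with no specific interphase staining, will be entered as "detected at centrosomes only around mitosis."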